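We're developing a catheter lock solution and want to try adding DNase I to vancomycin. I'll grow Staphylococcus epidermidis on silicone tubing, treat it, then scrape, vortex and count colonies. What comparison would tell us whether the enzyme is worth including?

Run buffer, enzyme, vancomycin and combination arms, counting released cells too. DNase I raises S. aureus counts in mixed plasma clots, probably because each fragment of a broken cluster forms its own colony, and your organism also clusters.

Before accepting an unchanged or higher count, give halves of a washed, enzyme-free suspension DNase I or buffer, too briefly for growth, then inspect and plate them. With few clumps and matching counts, trust your result. Otherwise, try further dispersal in every arm, confirm it spares single cells, and compare at equal clump sizes.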